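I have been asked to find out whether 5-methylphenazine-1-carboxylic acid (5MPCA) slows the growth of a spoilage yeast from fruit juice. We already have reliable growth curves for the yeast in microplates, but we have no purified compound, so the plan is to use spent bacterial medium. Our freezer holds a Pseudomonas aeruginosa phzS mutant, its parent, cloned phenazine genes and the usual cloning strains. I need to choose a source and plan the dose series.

PhzS turns 5MPCA into pyocyanin, so the mutant tempts me. But its overnight LB supernatant can hold almost no 5MPCA, for unsettled reasons. Healthy yeast would then tell me nothing, and inhibited yeast might be responding to other secretions. I will use E. coli K-12 as my source.

1. I will express phzA-G, phzM and phzS frameshifted at nucleotide 998 constitutively from a low- to medium-copy plasmid. I need that allele because leaving phzS out is untested. After sequencing, I will retransform a fresh host.
2. My matched controls will carry empty vector, phzA-G alone or the intact pathway.
3. I will shake everything overnight in LB at 30 °C. Yield drops without selection, so the antibiotic stays if the yeast tolerates it, with equal carryover throughout.
4. I will spin at 7,000 × g for five minutes and filter at 0.22 µm.
5. I will mix an aliquot 1:1 with methanol for positive-mode LC-MS, looking within 10 ppm of m/z 239.0815 for 5MPCA and 211.0866 for pyocyanin. The controls should lack 5MPCA. Redness alone will not convince me. Since results differ among labs, I will check our mutant too.
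6. Just before dosing, I will add dithiothreitol to 5 mM to all filtrates. Reduction strengthens antibacterial activity, but its benefit against fungi is unknown, so I will also titrate it and test it alone.
7. I will run twofold dilutions from undiluted filtrate, beside equally diluted controls to account for spent nutrients. The plates need good aeration because activity depends on oxygen.

Bacteria need roughly half-strength filtrate or more, but I must establish the yeast's dose myself. I will attribute any effect to the mixture of 5MPCA and its red derivatives, called pyorubin.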